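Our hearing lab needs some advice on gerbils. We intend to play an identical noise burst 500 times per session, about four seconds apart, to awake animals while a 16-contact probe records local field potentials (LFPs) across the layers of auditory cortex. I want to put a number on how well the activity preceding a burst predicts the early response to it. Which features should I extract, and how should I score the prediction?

Use prestimulus voltage and a power ratio, and let the data choose the ratio's band. The customary ratio, 1–5 Hz over 1–50 Hz, comes from anesthetized recordings. In awake mouse barrel cortex it understates predictability, and tuning the numerator raises held-out variance explained by about half. Whether that carries over to gerbil auditory cortex is unsettled, so I have built a comparison into your plan.

1. Start with one contact near layer 4. Avoid filters that spread the response backward into the baseline.
2. Set aside 150 of each session's 500 trials, and fit everything on the other 350.
3. Cut out the first 25 ms of the response and subtract the onset voltage. Describe the waveforms with two principal components, and divide each component's weights into quintiles.
4. Calculate activation in millivolts, as the mean LFP in the final 10 ms before the burst minus the mean from −1000 to −200 ms.
5. Take a spectrum of the 2 s before each burst. Form candidate ratios by dividing power from 1 Hz to an upper limit by 1–50 Hz power, with limits from 5 to 40 Hz.
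6. For each candidate, train a Gaussian-kernel support vector machine (scale 3, box constraint 1) on activation and the ratio. Its prediction for each component is the mean weight of the quintile it picks.
7. Select each session's band by five-fold cross-validation within the training trials. This is the step that recovers the missed predictability in mice.
8. On the same 150 reserved trials, score variance explained for 1–5 Hz, fixed 1–27 Hz and the tuned band. Repeat with shuffled labels to establish chance.

If gerbils resemble mice, expect the wider bands to beat 1–5 Hz while leaving most variability unexplained. Adopt the simplest of the three that matches the best score, so keep per-session tuning only if it beats both fixed bands.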